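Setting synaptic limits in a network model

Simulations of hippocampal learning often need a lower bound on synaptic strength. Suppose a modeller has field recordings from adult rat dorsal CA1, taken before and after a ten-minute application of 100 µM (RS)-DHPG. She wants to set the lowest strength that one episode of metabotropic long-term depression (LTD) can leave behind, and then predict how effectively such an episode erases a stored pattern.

These recordings would set the bound too high and understate erasure. With a dorsal EC50 near 120 µM, a 100 µM application produces only about half the attainable LTD. First obtain recordings at 1 mM and, in separate slices, at 3 mM, ideally within a full concentration series. The check matters because evidence locating the plateau is sparse. If both give similar depression and the plateau is well constrained, set the bound to baseline strength × (1 − maximal LTD / 100), with LTD in percent. Only then simulate erasure.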